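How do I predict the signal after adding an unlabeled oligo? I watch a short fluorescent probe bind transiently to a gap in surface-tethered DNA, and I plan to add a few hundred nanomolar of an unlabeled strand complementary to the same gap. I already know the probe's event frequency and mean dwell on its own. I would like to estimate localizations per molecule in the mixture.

Most people would scale the event frequency by the fraction of empty gaps and leave the dwell alone. That can overestimate your signal. At 100–600 nM, a complementary strand can also cut visits markedly short, with no designed toehold. Localizations reflect frequency multiplied by dwell, so you need to measure both.

Run a concentration series, including zero, for the matched strand and another for a single-mismatch strand, which should suppress binding much less. Fit the dwell distribution at every point. If it takes two exponentials, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ as the component populations. Plot 1/τ against concentration C and try 1/τ = 1/τ₀ + kC. Fit k yourself, since toehold-free rates from long duplexes may be far too slow.

Count events separately, using shorter exposures to check for missed ones. Then scale your original localizations by both the frequency ratio and τ/τ₀.

Findings vary between labs, and support is strongest for a short gap in crowded, high-magnesium buffer. If your dwells stay flat, blocking alone will do.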